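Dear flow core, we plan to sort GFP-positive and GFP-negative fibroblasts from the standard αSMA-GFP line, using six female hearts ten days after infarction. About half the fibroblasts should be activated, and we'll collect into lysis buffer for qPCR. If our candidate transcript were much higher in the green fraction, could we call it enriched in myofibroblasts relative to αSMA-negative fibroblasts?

Thanks for the details. Your comparator is defined by a missing signal, which causes trouble when a label overlooks many of its targets and leaves them among the controls. This line does that on day 4 after infarction, missing about 80% of αSMA-positive cells, probably because GFP is slow to appear. Such an early sort needs an αSMA antibody.

Your harvest is on day 10, however. By then more than 90% of αSMA-positive cells are green, and almost every green cell contains αSMA. With half the fibroblasts activated, only about 6% of your negatives would be myofibroblasts. So yes, that reading would hold. We'll sort live on GFP as usual.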